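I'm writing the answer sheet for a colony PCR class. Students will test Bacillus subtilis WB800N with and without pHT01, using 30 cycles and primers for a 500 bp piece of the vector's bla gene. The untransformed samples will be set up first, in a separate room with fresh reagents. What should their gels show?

Cross-contamination is the classic classroom hazard, but your separate setup guards against it. Notice, though, that your negative control is a laboratory strain merely presumed to be negative. Whatever a stock has inherited shows up in the assay and gets blamed on the thing being tested. Some canola backgrounds, for unknown reasons, weaken a resistance gene, and the infecting fungus is wrongly credited with overcoming it.

Your students would likewise blame their pipetting for a property of the strain, because both lanes should show the 500 bp band. WB800N carries an integrated pBR322 derivative, omitted from its usual genotype, with bla, the ColE1 origin and disrupted cat. The vector can also recombine there, so even a resistant colony may lack free plasmid.

Switch to a remnant-free host such as KO7, where only transformants should give the band. If you keep WB800N, verify the positive strain beforehand by running its miniprep uncut and digested beside pHT01, and choose primers that give nothing from the untransformed host.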